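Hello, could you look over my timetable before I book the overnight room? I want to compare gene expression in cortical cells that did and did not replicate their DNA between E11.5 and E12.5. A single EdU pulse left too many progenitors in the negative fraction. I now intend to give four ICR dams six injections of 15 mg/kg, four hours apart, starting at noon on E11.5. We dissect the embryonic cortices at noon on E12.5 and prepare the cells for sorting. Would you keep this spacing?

Yes, keep it. Dosing this often at this stage becomes a problem when pups must be delivered and nursed, because nearly all can be stillborn or abandoned. You dissect at E12.5, so those losses cannot affect you, and wider gaps would only let more progenitors into your negative fraction. Inject at noon, 16:00, 20:00, midnight, 04:00 and 08:00. Add a vehicle-injected litter to set the EdU gate, and compare its cell viability and stress-gene expression with unsorted treated cells, since tissue toxicity is still possible. Then sort as planned.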